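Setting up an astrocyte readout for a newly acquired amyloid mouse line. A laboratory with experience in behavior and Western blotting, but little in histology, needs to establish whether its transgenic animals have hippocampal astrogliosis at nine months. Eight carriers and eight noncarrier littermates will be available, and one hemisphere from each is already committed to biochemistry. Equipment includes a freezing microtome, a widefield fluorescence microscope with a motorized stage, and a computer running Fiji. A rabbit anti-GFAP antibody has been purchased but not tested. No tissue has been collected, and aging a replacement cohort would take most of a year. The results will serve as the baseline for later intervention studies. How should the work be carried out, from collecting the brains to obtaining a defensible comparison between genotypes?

I would measure total and clustered GFAP percent area by immunofluorescence, after rehearsing everything on two spare mice. Try the antibody at 1:500, 1:1,000 and 1:2,000 with a no-primary control. Normal hippocampus should show clear stellate astrocytes.

- Perfuse with cold PBS only, so the biochemistry hemisphere can be frozen unfixed. Immerse the other, always the same side, in 4% paraformaldehyde for 24 hours at 4°C, then 30% sucrose until it sinks.
- Cut 40 µm coronal sections into six series, stored in cryoprotectant at −20°C as insurance.
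- Stain six matched levels per mouse, free-floating, coded and in one batch. Block for an hour in 5% goat serum with 0.3% Triton, then apply primary overnight at 4°C and Alexa Fluor 594 goat anti-rabbit at 1:500 for two hours. Wash three times after each antibody and add DAPI.
- Tile at 10× with one nonsaturating exposure. In Fiji, outline the hippocampus and its subregions on DAPI, subtract background and apply one threshold.
- For clustered area, run Analyze Particles on that mask, starting with a 1400 µm² minimum. Before unblinding, check that it keeps clusters and drops most isolated astrocytes. Total area usually rises, but in some cohorts GFAP loss between plaques may hide focal gliosis, so report both by subregion.
- Compare one mean per mouse for each measure and region using Welch's t-test with Holm correction, reporting the difference and confidence interval. Balance sexes, and model sex if both are included.

Eight per group will reliably detect only large differences, so corroborate with a GFAP Western. Stain another series with thioflavin S, since early gliosis may be confined to plaques. Keep spare sections as staining references for the intervention studies.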